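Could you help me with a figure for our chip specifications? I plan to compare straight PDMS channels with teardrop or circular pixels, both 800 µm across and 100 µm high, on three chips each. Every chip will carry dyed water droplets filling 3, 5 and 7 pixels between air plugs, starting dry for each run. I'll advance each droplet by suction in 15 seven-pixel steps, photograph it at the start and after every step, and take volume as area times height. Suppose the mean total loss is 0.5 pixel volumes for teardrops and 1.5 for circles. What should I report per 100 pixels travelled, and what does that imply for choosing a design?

I count 15 steps of seven pixels, so each droplet travels 105 pixels. Before scaling, I wonder whether droplet length muddies the comparison. Liquid is shed mainly at the receding end, which passes the same number of pixels whatever the length. Both designs also get the same three lengths, so I see no confounding.

The PDMS and air plugs also take up water. I roughly estimate a few nanolitres over several minutes, whereas a circular pixel holds about 50 nL. Evaporation could contribute slightly to both totals, but it would have to be much faster, and unequal between designs, to explain the gap.

The dye might alter wetting, and curved menisci make area times height approximate. However, both designs share the liquid and channel height, and subtracting initial from final volume removes much of the edge error. Neither plausibly creates a threefold difference.

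I would report mean losses of about 0.48 pixel volumes per 100 pixels for teardrops and 1.4 for circles, specifying dyed water, initially dry channels, 3–7-pixel droplets and the suction used. I would also give nanolitres, using each shape's own area. Teardrops lose about a third as much in pixel units, so I would choose them for volume retention in the tested flow direction.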